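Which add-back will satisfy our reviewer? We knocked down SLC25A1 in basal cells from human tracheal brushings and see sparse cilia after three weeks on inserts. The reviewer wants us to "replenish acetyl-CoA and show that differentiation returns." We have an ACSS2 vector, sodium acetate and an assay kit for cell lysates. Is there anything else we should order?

Your knockdown cuts off citrate, whereas your reagents make acetyl-CoA from acetate. In airway basal cells, that swap will probably reduce ciliation further, even if your kit shows more acetyl-CoA. Distinct pools are the suspected reason, but overexpression could also do harm, so include control cells if you try it.

Order citrate and an SLC13A5 vector, since these cells import citrate poorly. Compare transporter-expressing knockdown cultures with and without citrate, check that it accumulates intracellularly, and repeat your cilia staining. A partial return is the realistic outcome to offer your reviewer.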